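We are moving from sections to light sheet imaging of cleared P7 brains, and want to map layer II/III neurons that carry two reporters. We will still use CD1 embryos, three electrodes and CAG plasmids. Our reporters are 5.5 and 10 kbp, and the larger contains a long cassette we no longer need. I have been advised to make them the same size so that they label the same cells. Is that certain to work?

It largely prevents the segregation in your preparation, though it does not guarantee two colors in every cell. Clearing and microscopy do not change which neurons expressed the DNA. With your current pair, the 10 kbp plasmid labels superficial, later-born neurons, and the 5.5 kbp plasmid labels those plus deeper ones, even in an equimolar mix. Matching works whether that comes from movement through tissue or from less efficient uptake or expression of large plasmids.

For your instrument, match by shrinking the larger construct, because large reporters are often too dim for light sheet imaging.

Hold the finished preps on ice and examine them undigested on a gel. At E14.5, fill the lateral ventricle with an equimolar mix, position the negative electrodes on both sides and the positive over the target, and deliver six 35 V pulses lasting 50 ms each, 1 s apart.

Cut out the unused cassette to bring the large reporter to about 5.5 kbp, and use that pair for the brains you clear at P7.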